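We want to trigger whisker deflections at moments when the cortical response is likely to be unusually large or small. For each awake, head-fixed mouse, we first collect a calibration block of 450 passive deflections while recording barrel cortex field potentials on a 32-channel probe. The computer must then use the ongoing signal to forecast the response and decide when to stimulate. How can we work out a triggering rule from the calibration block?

Fit the frequency band that measures cortical state separately for each recording, since the trigger can only be as selective as its forecast.

To see why, write the response as mean waveform + f(level, state) + noise. Level is the onset voltage relative to baseline. State redistributes ongoing power, so it can be estimated over the preceding two seconds by R(a,b) = power(a to b Hz) / power(1 to 50 Hz).

Under anesthesia, slow waves dominate, which motivates R(1,5). Quiet and active waking, however, differ up to about 20 Hz. Two moments can therefore share R(1,5) yet precede different responses, and no choice of f recovers the discarded distinction. This probably explains why the narrow band loses about a third of the predictable variance.

It follows that a and b are parameters. Reserve 30% of trials. On the remainder, predict the response's two principal component weights from level and R, using five-fold cross-validation to search several lower limits from 1 Hz and upper limits from 5 to at least 40 Hz. One channel near layer 4 suffices. Verify the gain on the reserved trials, then trigger on high and low forecasts.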